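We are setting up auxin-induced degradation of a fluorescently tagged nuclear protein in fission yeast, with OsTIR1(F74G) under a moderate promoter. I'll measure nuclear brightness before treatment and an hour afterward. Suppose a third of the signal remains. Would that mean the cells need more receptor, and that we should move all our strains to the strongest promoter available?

Leftover signal alone would not show that. For abundant budding yeast targets, the receptor is already non-limiting with the moderate ADH1 promoter. The stronger TDH3 promoter depletes no better and can increase loss before induction. In fission yeast, that is a risk to check.

Compare tagged strains with moderate, strong and no receptor expression at 0, 30, 60 and 120 minutes. Subtract background and divide by the no-receptor signal. Adopt the strong promoter only if it leaves less target at one hour, with acceptable loss in untreated cells.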